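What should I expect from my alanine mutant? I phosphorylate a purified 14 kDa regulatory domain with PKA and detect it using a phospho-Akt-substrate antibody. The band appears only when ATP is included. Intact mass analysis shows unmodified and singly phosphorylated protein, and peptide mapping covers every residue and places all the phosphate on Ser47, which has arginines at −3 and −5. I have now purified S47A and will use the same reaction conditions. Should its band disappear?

Yes, expect it to disappear.

A single substitution tends to leave a motif-antibody band when the protein is phosphorylated at several sites with upstream basic residues. Akt-substrate antibodies can recognize sites lacking the −5 arginine, so counting only perfect consensus matches can miss contributors.

Your measurements exclude that situation. The map covers the whole domain and finds phosphate only on Ser47, and the intact mass agrees. The ATP requirement also shows that the antibody is not simply binding unmodified protein. There is no second phosphosite to sustain the band, so the ordinary comparison of wild type with one mutant is enough.

1. Set up wild type and S47A, each with and without ATP. Keep the kinase concentration and incubation time the same as for the mapped sample, because a harder-driven reaction could phosphorylate additional residues.

2. Run all four reactions on one gel, probe with the motif antibody, and use an unsaturated exposure.

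3. Measure the amount of domain in each lane with a total protein stain, and divide the antibody signal by that amount.

4. Subtract the no-ATP value from the plus-ATP value for each protein. Divide the mutant's difference by the wild type's difference. You expect a value near zero.

5. Check that S47A is soluble and folded, using the domain's usual binding assay or a melting curve. This guards against a general defect in the preparation.

If wild type gives its usual band and S47A stays at background, report that Ser47 accounts for the signal under these conditions. You have no reason to build combined mutants. Keep the conclusion to the purified reaction, since showing that the site is used in cells, and by which kinase, takes separate experiments.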